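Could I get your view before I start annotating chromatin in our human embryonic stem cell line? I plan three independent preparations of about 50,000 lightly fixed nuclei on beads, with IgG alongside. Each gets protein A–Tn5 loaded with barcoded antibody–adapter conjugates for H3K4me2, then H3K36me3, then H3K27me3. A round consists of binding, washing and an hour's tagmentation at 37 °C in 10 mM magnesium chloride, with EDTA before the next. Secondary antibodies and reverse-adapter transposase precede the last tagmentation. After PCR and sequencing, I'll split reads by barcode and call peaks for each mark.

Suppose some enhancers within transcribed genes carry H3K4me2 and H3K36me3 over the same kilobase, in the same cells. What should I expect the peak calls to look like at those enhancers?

Let's draw one enhancer as a kilobase holding about five nucleosomes, with both marks present. In round one, we tether Tn5 at H3K4me2 and insert its barcoded adapter into nearby DNA. In round two, we do the same at H3K36me3. A readable fragment then needs a barcoded adapter at one end and a reverse adapter, added in the last step, at the other.

We might worry that round one uses up the site. Tn5 stays bound after inserting, and the antibodies are bulky, so some local obstruction is reasonable. To erase the second signal, though, we would have to block most usable DNA across that kilobase on most copies. Antibody-tethered tagmentation is usually sparse, with only a minority of copies of a locus yielding a fragment, and each insertion protects only tens of base pairs. We have several linkers per copy and roughly 100,000 copies per preparation. Even if one molecule reports only one mark, other molecules can report the other, and H3K36me3 also extends well beyond the enhancer. We might lose some depth, but we are unlikely to lose the enrichment.

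Could we get false overlap from leftover enzyme instead? Each barcode is attached to its antibody, loaded Tn5 inserts its adapters only once, and we wash and stop with EDTA between rounds. Carryover should therefore be small, and IgG helps us judge background at accessible DNA.

So we should expect overlapping calls at those enhancers: a fairly focused H3K4me2 peak sitting within a broader H3K36me3 domain across the transcribed gene, with H3K27me3 near background. We should use broad-domain settings for H3K36me3, since a narrow caller may fragment or miss it. The overlap will show that both marks occur there in the population, although bulk reads alone cannot establish that they share a cell or a nucleosome.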